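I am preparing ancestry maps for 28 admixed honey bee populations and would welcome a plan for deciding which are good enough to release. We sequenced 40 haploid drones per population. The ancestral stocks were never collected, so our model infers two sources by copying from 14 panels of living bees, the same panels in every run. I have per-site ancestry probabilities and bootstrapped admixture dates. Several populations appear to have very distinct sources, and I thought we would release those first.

Before choosing, find out whether your panels relate differently to the two sources. The model depends on that contrast. Very distinct stocks remain hard to separate if every panel is about as close to one as to the other, so source Fst may show almost no relationship with accuracy across your populations.

1. Build partial genomes for sources a and b by giving each segment to its most probable ancestry. Put aside any fit that gives the minor source almost nothing, since its Fst will be meaningless.

2. Calculate Fst, written F, between a and b and from each to every panel p. The number of reconstructed haplotypes changes along the genome, so use Weir–Cockerham with counts for each site. Divide the summed numerators by the summed denominators.

3. Calculate the panel contrast, which is the most important addition to your plan:

   Rst = mean over p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

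   An equidistant panel contributes zero.

4. Obtain expected accuracy from the probabilities X at G positions. Drones take the haploid form:

   E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G].

5. Interpret the three numbers jointly. Poor accuracy with low Rst suggests that you need better donors, particularly if source Fst is large. Poor accuracy with high Rst suggests old mixing or a tiny minor contribution.

6. Rank by Rst, which your shared panels allow. There is no accepted pass mark. For the weakest fits, see whether the same panel is closest to both sources, and date the admixture independently, even if the bootstrap intervals are tight.

7. Simulate mixtures of known bee populations and fit them with those populations left out of the donors. Compare true with expected accuracy, since the latter tends to be optimistic, especially with poor panels.

Expect Rst to account for only a small share of the variation in expected accuracy, perhaps a tenth. Its support comes from limited human data, so your simulations matter. Release first the maps that combine good contrast with high expected accuracy that those simulations support.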